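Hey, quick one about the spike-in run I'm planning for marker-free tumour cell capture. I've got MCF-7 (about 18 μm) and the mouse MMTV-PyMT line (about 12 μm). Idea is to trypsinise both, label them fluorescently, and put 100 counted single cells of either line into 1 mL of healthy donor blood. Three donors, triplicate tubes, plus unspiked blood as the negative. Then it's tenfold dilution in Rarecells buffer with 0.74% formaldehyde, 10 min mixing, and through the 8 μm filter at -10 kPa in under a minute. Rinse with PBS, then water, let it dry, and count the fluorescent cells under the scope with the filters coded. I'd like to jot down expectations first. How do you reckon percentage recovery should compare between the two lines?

Let's imagine we get a misleading difference between the lines, with clean negatives and tight triplicates, and work backwards. At the microscope, unspiked blood cannot reveal tumour cells that were captured but became too dim to count. One line would have to fade almost to background during rinsing and drying. That is unlikely with a bright, fixable label, and we can check by treating a few labelled cells the same way.

One step earlier, could the smallest PyMT cells slip through? Our controls would miss that too, and live cells can squeeze through pores narrower than themselves. Here, though, they spend ten minutes in formaldehyde, which stiffens them before brief, mild suction. A 12 μm cell is still one and a half times the pore diameter, with a nucleus that also resists passage. To open a ten-point recovery gap, roughly a tenth of the PyMT cells would need to be near or below pore size. A few may be, but that many is unlikely. Once both lines are too large to pass, MCF-7's extra diameter buys us little.

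Back at spiking, we may leave a few cells on tips and tube walls, but both lines get the same handling, and blood proteins limit sticking.

We should write down high and similar recovery for both lines, roughly 80 to 100% as a working estimate. PyMT might come out a few points lower, but we shouldn't expect a substantial size-related deficit under these fixed conditions.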